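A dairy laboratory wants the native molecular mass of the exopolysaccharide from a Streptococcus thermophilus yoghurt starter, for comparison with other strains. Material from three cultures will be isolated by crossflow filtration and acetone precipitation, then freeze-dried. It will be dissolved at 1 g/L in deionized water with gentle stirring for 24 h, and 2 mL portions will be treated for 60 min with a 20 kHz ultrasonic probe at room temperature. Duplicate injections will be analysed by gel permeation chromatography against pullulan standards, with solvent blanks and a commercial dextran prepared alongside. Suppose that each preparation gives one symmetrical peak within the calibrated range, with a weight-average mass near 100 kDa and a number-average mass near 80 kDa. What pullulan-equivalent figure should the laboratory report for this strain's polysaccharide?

The measured mass represents the native polymer only if its chains survive preparation. Filtration, precipitation and gentle stirring should largely preserve them, but an hour with a 20 kHz probe in only 2 mL is severe. Unlike a brief spell in a cleaning bath, it produces intense cavitation that breaks long chains near their middles until they approach a limiting size, often tens to around a hundred kilodaltons.

Streptococcus thermophilus exopolysaccharides commonly reach a million daltons or more, so a roughly tenfold reduction is plausible. The symmetrical peak and narrow dispersity of 1.25 are consistent with such scission. Agreement among cultures offers no reassurance, since different starting sizes converge on a similar limit. The dextran would reveal damage only if it started well above that limit and were compared with its untreated value.

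No native figure should be reported from these data. The 100 kDa weight average and 80 kDa number average describe sonicated material, and the native mass is probably much higher but cannot be back-calculated. The laboratory should repeat the analysis without sonication, using gentle dissolution, a dilute salt eluent and columns covering several megadaltons, then report that pullulan-equivalent weight average after checking recovery.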